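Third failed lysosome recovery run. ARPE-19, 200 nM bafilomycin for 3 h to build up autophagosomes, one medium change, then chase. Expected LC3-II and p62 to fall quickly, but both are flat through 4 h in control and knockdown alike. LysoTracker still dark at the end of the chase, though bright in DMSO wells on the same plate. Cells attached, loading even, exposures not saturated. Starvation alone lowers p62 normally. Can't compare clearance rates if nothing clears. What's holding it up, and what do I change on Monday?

The bafilomycin is almost certainly still acting. It binds the V-ATPase tightly and washes out poorly, and the dark LysoTracker shows that your lysosomes never reacidified.

On Monday, run a pilot in control cells with 10, 25 and 50 nM for 2 h. Wash three times with warm complete medium, then change it again at 30 and 60 minutes to remove drug leaching from cells and plastic. Check LysoTracker in separate wells at 0, 2, 4, 8 and 24 h, with matching lysates. Choose the lowest dose that builds up LC3-II yet allows reacidification, and time clearance from that point. Keep a continuous bafilomycin well as your no-clearance reference.

If acidity returns but p62 stays flat, new synthesis may be masking its loss, so add cycloheximide to a parallel chase. Check reacidification in the knockdown too, since a delay there would look like slower clearance.

If no dose recovers in a useful time, switch to 10 to 20 mM ammonium chloride, whose effect on pH reverses within minutes. It can also drive LC3 lipidation on single membranes, so lean on p62. Alternatively, skip washout and compare flux during 2 to 4 h of starvation with and without bafilomycin, since starvation already works in your cells.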